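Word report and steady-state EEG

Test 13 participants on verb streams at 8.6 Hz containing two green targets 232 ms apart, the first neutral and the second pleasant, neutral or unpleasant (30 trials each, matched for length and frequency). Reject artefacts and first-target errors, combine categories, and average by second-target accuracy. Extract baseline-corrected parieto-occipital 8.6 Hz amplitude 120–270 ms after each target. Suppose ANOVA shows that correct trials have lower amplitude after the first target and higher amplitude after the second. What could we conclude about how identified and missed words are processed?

Your participant's visual cortex is driven by a new word every 116 ms. The first green word draws attention, one distractor follows, and the second target arrives while the first is still being consolidated. Your windows fall 120–270 and 352–502 ms after the first target, so they sample the period in which competition between the two should develop.

Emotional verbs may survive that competition more often, enriching the correct average with words that evoke larger responses anyway. But suppose, as a rough illustration, that accuracy is 65% for emotional and 50% for neutral words. Emotional words would then make up 72% of correct trials and 58% of misses. Only about 14% of the emotional-neutral amplitude difference would carry into your contrast, so that difference would have to be about seven times your accuracy effect to explain it. It also accounts poorly for the earlier reduction: the first target is always neutral, and its window closes just 38 ms after the second appears, before the brain has extracted that word's meaning. Adding category to the analysis would be a useful check, but I doubt it would change the reading.

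Amplitude estimates at 8.6 Hz also spread over several cycles, so neither window belongs exclusively to one word. That limits claims about exact timing, but blending neighbouring windows would tend to weaken a reversal. Similarly, unequal trial counts can inflate amplitude in the smaller, noisier average, but would push both windows in the same direction.

Assuming the accuracy-by-window interaction supports the crossover, you could conclude that successful identification is associated with a smaller visual cortical response around the first target and a larger one around the second, with misses showing the opposite balance. That fits a resource-sharing account of the attentional blink, in which heavy investment in the first word leaves less for the next. It would not establish that the first response causes the miss, or that missed words receive no semantic processing.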